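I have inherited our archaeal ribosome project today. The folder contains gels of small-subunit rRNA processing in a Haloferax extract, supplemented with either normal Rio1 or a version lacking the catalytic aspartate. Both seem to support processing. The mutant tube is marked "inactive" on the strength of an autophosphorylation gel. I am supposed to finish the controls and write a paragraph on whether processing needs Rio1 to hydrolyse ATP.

Normally I would confirm that no phosphate is released and call hydrolysis dispensable, but a mutant that splits one ATP and keeps the products could pass that check. One event per ribosome might be enough. Human kinase-dead RIOK1 appears to get stuck this way, though ours needs its own test. I will give mutant-bound particles alpha-labelled ATP, denature everything to free any trapped nucleotide, and measure ADP/(ADP + ATP) by thin-layer chromatography against wild-type and no-Rio1 controls. Until then, I can write only that repeated turnover appears unnecessary.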